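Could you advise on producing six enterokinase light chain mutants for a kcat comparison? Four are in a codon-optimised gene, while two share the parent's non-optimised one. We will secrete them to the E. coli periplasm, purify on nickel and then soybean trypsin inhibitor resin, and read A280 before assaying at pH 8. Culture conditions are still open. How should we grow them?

Host proteases are the usual fear, but two different affinity steps should deal with those.

I'd look harder at your use of a signal that every molecule gives to count only those that work. Whatever else responds gets added to the estimate. Yeast biologists meet this when they stain for a protein marking trimmed DNA ends: it also forms unexplained clumps, so total brightness should overstate trimming.

Your equivalent of the clumps is probably misfolded enzyme that still binds inhibitor. It would raise A280 and lower kcat, and you could end up ranking preparations while believing you were ranking mutations. Identical enterokinase proteins often differ three- to fivefold with gene version and expression temperature, despite that resin.

Before growing anything, remake the four optimised mutants in the parent's coding background. Purify the parent after expression at 30 and 37 °C, and pick the temperature giving more activity per milligram. Hold that temperature, host and induction constant for all seven, and simply grow more of any poor producer.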